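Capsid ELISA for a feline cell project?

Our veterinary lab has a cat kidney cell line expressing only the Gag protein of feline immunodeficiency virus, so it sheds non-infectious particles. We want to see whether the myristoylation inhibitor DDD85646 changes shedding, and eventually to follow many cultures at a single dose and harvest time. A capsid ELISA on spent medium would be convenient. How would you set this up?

Capsid antigen in medium can be free or packaged in particles, and ELISA reports the sum. The sum can even rise as particle release disappears, as it does with PCLX-001 in one THP-1 line expressing HIV-1 Gag–GFP. That has not been established for your cells and inhibitor, so test the assay before scaling up.

Clear treated and vehicle media at 3,000 g for 10 minutes. Run ELISA on part of each, and spin the remainder through 20% sucrose in an SW 55 Ti at 35,000 rpm for 1 hour at 4°C. Take up each pellet in 100 µl and blot 30 µl for Gag, avoiding saturated bands.

Also process treated medium spiked with 4 ml of vehicle supernatant. If the spiked or vehicle lane is blank, sort out recovery or detection and try again.

Now compare the treated-to-vehicle ratios. Unequal ratios, even two decreases, mean you should report pelleted Gag, though they won't tell you why the assays disagree. If the readouts change in proportion, go ahead with ELISA for that drug, dose and harvest time.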